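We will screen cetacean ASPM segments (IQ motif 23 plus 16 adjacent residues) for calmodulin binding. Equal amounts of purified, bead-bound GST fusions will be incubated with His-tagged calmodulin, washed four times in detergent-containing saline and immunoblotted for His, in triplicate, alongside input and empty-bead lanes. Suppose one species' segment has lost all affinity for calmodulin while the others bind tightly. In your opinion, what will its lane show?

Its lane should show no His-calmodulin band, or only a faint trace comparable to the empty-bead lane. The other species should give clear bands at the same position as the input, roughly 17 to 20 kDa depending on the tag.

The blot detects calmodulin that stays on the beads through washing. A tightly binding segment retains it, whereas a segment with no affinity leaves it in solution, to be removed with the supernatant. Four washes in detergent-containing saline should clear nearly all the calmodulin trapped between beads or loosely adsorbed to them. The fusion protein itself will still be in the lane, visible with a total protein stain, but it is not the target of the His antibody.

One might ask whether GST could retain calmodulin and make a nonbinder look positive, since empty beads do not test for that. It would have to hold an appreciable amount through all four washes, and GST is not expected to bind calmodulin in that way. Every fusion also carries the same GST in the same amount, so any slight background would be shared and would not erase the contrast with tight binders.

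The design makes the blank lane interpretable. Equal loading excludes a shortage of bait, the input confirms detection, and the other species show that the calmodulin can bind under these conditions. Expect the same clear difference in all three replicates.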